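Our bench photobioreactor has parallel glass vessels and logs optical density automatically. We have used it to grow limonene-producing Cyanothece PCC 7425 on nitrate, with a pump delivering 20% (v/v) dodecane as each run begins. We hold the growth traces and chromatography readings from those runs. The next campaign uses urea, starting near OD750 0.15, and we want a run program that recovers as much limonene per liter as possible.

Begin with where the measured limonene comes from.

1. Let X(t) be biomass per culture volume and q(t) the production rate per unit biomass. Limonene forms at the rate q(t) × X(t).
2. Suppose, as an approximation, that product escapes before dodecane arrives and is retained afterward. The titer is then the area under the q × X curve from addition to harvest.
3. If dodecane left that curve unchanged, the earliest addition would be best. This is nearly true on nitrate, so the old program needs no delay there.
4. On urea, dodecane inhibits dilute cultures of this strain. Because later biomass descends from early biomass, a setback at the start lowers the curve long afterward.
5. Waiting therefore pays when the extra area gained later exceeds the area forfeited at the start. The forfeited area is probably small, since few cells are present. Set the pump to deliver at about 72 hours on urea, and leave the solvent in place.
6. The inhibition depends on the medium, so nitrate traces cannot estimate it. Run immediate, delayed and no addition in triplicate on each nitrogen source. Use 2 mM nitrate per 1 mM urea to equalize nitrogen.
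7. Calculate R = growth with dodecane ÷ growth without it in the same medium. This removes the medium's own effect, so R well below one indicates solvent inhibition. If R stays low after the delay, try later delivery or a denser inoculum.
8. Calculate titer = (concentration in dodecane × remaining dodecane volume + product already sampled) ÷ culture volume. Select the schedule with the highest titer. Dividing by biomass would conceal the loss described in step 4.

This reasoning does not fix the ideal wait. Support for 72 hours is narrow, and the benefit could reflect either higher density or acclimation to urea, so measure the gain in your own vessels.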